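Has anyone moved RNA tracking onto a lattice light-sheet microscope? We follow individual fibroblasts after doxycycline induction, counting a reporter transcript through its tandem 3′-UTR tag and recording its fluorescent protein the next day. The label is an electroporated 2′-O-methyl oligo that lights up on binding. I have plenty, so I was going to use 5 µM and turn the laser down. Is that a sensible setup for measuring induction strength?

Load only as much as detection requires, starting near 0.4-0.8 µM. Beyond the plateau, extra beacon finds no greater share of transcripts and can boost the RNA and protein themselves, exaggerating induction on any microscope. Run a dilution series, fix at 5 hours, and plot the proportion of FISH spots carrying beacon. That checks counting alone. Also run RT-qPCR and flow cytometry against equally induced, mock-electroporated cells at 24 hours and your endpoint, since susceptibility varies and few lines are characterized. Take the smallest plateau dose that leaves both unchanged.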